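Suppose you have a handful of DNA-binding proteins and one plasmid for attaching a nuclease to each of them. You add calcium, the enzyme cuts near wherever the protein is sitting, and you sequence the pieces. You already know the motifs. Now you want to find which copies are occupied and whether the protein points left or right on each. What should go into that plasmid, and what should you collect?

Many of you will suggest a very short linker. But think of a dog tied to a post. Shorten the leash enough and it cannot get to its bowl. Likewise, dropping to eight residues can silence a fusion, probably because its terminus stands too far from DNA. Other fusions just keep their old pattern.

So give everyone the long leash, about 33 mostly hydrophilic residues, with 3×FLAG forming most of it. If you want direction, move the post. Tag the end of the protein that is held closest to DNA.

Collect at about 30 seconds, subtract an equally normalized free nuclease control, and make sure known sites stand out. Then line up strong motifs by strand. Cuts on one side give you orientation, while cuts on both may only mean a floppy tail. Peaks that turn up much later over poor motifs need evidence from another assay.

Remember that few proteins underpin this advice. You can try a shorter linker, provided you run the long one next to it for each protein.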